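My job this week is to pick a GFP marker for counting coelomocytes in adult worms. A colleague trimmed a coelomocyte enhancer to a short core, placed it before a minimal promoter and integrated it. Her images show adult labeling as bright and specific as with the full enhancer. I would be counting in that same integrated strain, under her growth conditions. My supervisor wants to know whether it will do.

The natural first move is to check her images and use the strain, and that's right here. I'd hesitate if we were taking the core's activity as permission to rewrite the full enhancer's flanks, since a core can work alone yet fall silent between substituted ends. But I'm using the very strain she imaged, so no spacing or junction changes, and I'm making no claim about the flanks. I'll grow the worms, confirm the expected fluorescence and start counting.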